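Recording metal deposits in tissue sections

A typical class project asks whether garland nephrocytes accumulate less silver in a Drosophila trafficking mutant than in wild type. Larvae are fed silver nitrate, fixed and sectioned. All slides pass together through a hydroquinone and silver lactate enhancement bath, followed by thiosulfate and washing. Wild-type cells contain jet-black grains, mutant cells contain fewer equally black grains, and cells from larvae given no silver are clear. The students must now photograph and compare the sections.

Before photographing silver, consider what state it is in. In garland cells that have simply been fixed and mounted, inclusions can be yellowish and easy to overlook. Such preparations benefit from roughly 10 seconds of mercury-lamp illumination through a DAPI filter, applied equally to all samples, which turns the deposits lastingly brown.

These sections have already been chemically developed. The enhancement bath has built up metallic silver on the deposits, and thiosulfate has removed unreduced silver salts. The grains are black in both genotypes, so an ultraviolet step has nothing useful to add.

Proceed with standard brightfield photography. Set Köhler illumination, choose an exposure on a wild-type section that leaves the background just below saturation, and retain it throughout. Sample sections of equal thickness at comparable positions, taking several focal planes where needed. With the slides coded, count grains per unit cell area and average the values for each larva. Use the silver-free sections to judge background. Because enhancement enlarges deposits, report a relative difference in staining and do not convert grain size into a mass of ingested silver.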